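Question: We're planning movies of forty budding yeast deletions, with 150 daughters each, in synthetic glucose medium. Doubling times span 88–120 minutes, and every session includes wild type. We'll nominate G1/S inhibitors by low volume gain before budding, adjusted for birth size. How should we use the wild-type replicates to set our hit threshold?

Best answer: Consider first what else moves that score, because a threshold cannot remove a systematic contribution from another trait. In games that reward simultaneous button presses, habitual racers win often without coordinating at all, since quick reactions cluster together.

Your score rewards quick growth. Going from a 90-minute to a 120-minute doubling time removes about a quarter of the log gain with G1 timing untouched. Slow strains will become false hits, and wild-type replicates won't warn you.

Set the threshold on G1 minutes, which at matched birth size hardly depend on growth rate in wild type over your range. Average the differences in median duration across ten shared size bins. Run a rank-sum test per bin, combine the P values by Fisher's method, and start with a cutoff of 0.001. Then score independent wild-type replicates identically to estimate false positives and choose a minimum effect in minutes.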